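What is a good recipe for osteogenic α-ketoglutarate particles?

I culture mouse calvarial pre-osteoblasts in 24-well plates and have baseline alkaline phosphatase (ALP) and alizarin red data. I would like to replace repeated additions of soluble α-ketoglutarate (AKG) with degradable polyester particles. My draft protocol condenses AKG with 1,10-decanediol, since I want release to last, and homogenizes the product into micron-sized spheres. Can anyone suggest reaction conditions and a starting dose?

Use 1,8-octanediol in place of decanediol, because that choice can decide whether differentiation rises or falls. Pre-osteoblasts readily swallow these particles, and hydrolysis frees one diol per AKG. The decanediol version strongly lowers ALP and boosts inflammatory cytokines in stimulated macrophages. The octanediol version raises ALP and mineralization while leaving those cytokines nearly unchanged. Diol toxicity is probably part of the reason, so put tolerability ahead of lasting release.

1. Melt equal masses of AKG and octanediol, which are equimolar. Stir without catalyst at 120 °C under vacuum for 36 hours. Expect about 11–12 kDa.
2. For stronger activity, include 6 kDa polyethylene glycol (PEG) in the melt at the same mass as AKG. Check incorporation by proton NMR near 3.65 ppm, aiming for about 13% by weight. Too much makes the polymer water-soluble. PEG only softens decanediol's suppression, so it won't rescue your draft.
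3. Precipitate plain polymer from dichloromethane into methanol, or PEG copolymer from methanol into water.
4. Emulsify 50 mg in 1 mL of dichloromethane into 10 mL of 2% polyvinyl alcohol. Probe-sonicate for two minutes to get particles near 100 nm, which are more potent than homogenized 1 µm ones. Evaporate the solvent and wash.
5. Titrate around 20–30 µg per well for small particles, and separately around 60 µg for large ones.
6. Require ALP and mineral to beat untreated, diol-only and size-matched PLGA wells. Test macrophages with and without lipopolysaccharide.

A harmless diol-only well does not clear the particles. At 100 µg/mL, your draft polymer supplies at most 100/284, or 0.35 mM, of decanediol. That is below its free toxic level, but uptake may concentrate it inside cells.

This advice rests on limited culture work with two diols. Faster release from smaller or PEG-containing particles is an inference, so measure it in your batch.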